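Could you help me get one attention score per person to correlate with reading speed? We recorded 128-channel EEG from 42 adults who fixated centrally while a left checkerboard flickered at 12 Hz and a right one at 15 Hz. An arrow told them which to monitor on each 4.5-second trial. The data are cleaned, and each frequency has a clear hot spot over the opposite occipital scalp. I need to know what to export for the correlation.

Your score depends most on where you measure it, so locate the attention effect first. A response can peak opposite its checkerboard while attention changes it on the same side. Exporting the hot spots could then leave you correlating reading speed with noise. Choosing them from pooled conditions avoids circularity, but still assumes that attention scales a fixed map. The evidence for ipsilateral effects is limited, and contralateral gain also occurs, so search both hemispheres.

1. Drop the first 0.5 seconds. Detrend and Fourier transform the remaining four seconds, which hold whole cycles of both tags.

2. From the single-trial complex coefficients F, compute evoked power, |mean(F)|², and inter-trial coherence, |mean(F/|F|)|, for every electrode, tag and condition.

3. Make each person's attended minus unattended maps, keeping tags and measures separate.

4. Define about seven neighbours per electrode, including links across the midline.

5. Run a cluster-based permutation test over the whole scalp. Threshold paired t-values at p < .05 and sum adjacent values of the same sign. Randomly flip the signs of participants' entire maps at least 1,000 times, saving the largest absolute sum each time. The 95th percentile is the cutoff for one test. For two tags and two measures, Bonferroni correction raises it to the 98.75th.

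6. Plot attended, unattended and difference maps together. Pure gain gives a difference shaped like the response. Check that the 12 Hz effect is narrow relative to nearby bins, since spontaneous alpha is stronger ipsilateral to the attended side.

7. Define each person's electrodes by repeating the test without them, because using their own data inflates the score. Average within that cluster, convert power to amplitude, and calculate (attended − unattended)/(attended + unattended).

Decide beforehand which index to correlate with reading speed, such as the amplitude index averaged across tags, and export that.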